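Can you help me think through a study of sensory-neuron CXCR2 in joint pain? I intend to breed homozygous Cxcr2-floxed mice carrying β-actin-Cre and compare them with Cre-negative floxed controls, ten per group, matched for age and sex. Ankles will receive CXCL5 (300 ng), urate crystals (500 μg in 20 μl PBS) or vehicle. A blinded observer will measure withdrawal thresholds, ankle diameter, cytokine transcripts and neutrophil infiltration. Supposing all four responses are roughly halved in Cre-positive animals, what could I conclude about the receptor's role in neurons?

What the comparison means depends on where Cre is active. The β-actin promoter drives expression almost everywhere, including the early embryo, so your Cre-positive mice will be essentially whole-body Cxcr2 knockouts. They will differ from the controls in their neutrophils and other tissues as well as their sensory neurons.

That difference is large enough to explain the entire result. CXCR2 is a principal receptor for neutrophil release from marrow and recruitment into tissue in mice. CXCL5 acts on it directly, and urate crystals recruit neutrophils in large part by inducing its ligands. Fewer neutrophils in the ankle would mean less swelling, fewer cytokine transcripts and less sensitization of nociceptors. All four responses could therefore halve even if neuronal CXCR2 did nothing. Neurons might also promote inflammation by releasing neuropeptides, but these readouts cannot separate the two routes.

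Global knockouts also tend to have expanded myeloid populations and altered host defence, so the groups start from different immune states. Vehicle injections will reveal baseline differences, but subtracting them cannot cancel a recruitment defect that appears only on challenge. Matching for age and sex will not remove it either.

You could conclude that CXCR2 somewhere in the body contributes to joint pain and inflammation, most likely in large part through neutrophils, but nothing specific about its role in neurons. Before breeding, I would switch to a sensory-neuron driver such as Nav1.8-Cre or inducible Advillin-CreERT2, with floxed littermate controls given the same tamoxifen if it is used. Confirm that Cxcr2 is lost from dorsal root ganglion neurons while neutrophil CXCR2 and chemotaxis remain intact. Reduced responses in those mice would support a neuronal role.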